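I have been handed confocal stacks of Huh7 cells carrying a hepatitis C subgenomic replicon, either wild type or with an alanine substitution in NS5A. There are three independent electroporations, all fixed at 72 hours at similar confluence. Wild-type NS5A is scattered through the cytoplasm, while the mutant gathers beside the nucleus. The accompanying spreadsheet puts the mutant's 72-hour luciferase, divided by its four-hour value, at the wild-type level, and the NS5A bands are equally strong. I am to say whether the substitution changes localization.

If this mutant replicated poorly, that alone might change its appearance, and I would need unrelated, equally impaired replicons imaged beside it. But its replication and protein levels equal wild type at fixation, so wild type is already the right comparison.

I will choose positive cells at random, measure each punctum's shortest distance to the nuclear outline, summarize per cell and compare across electroporations. A consistent shift can be reported as altered localization. Findings on NS5A vary among labs, so I will check that ours holds in each repeat.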